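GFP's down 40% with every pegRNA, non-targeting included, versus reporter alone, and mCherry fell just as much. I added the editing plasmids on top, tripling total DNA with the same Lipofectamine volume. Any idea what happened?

Most likely your transfection got worse because the same Lipofectamine had to carry three times the DNA. With mCherry and the non-targeting control down equally, this isn't editing.

1. Go back to your original total DNA and divide it among the plasmids, or scale up the lipid (and P3000, if used) provided the cells tolerate it. About 500 ng with 1 to 1.5 µL of lipid suits one well of a 24-well plate.
2. The extra plasmids may also compete for expression. To check, compare reporter plus empty vector against reporter plus editing plasmids at equal total DNA. If only the editing mix is low, reduce the editor dose.

From now on, match total DNA in every well and compare GFP/mCherry ratios against the non-targeting pegRNA. You can reanalyze this run that way too. If a pegRNA-specific drop appears, take the editing efficiency from sequencing, since nicking alone can lower GFP somewhat.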